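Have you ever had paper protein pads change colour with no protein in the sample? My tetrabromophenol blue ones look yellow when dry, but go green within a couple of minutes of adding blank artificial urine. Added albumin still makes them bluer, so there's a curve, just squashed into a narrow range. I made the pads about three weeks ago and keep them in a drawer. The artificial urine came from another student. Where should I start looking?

Start with the artificial urine's pH and buffering. Tetrabromophenol blue is a pH indicator, so a well buffered sample can overwhelm the acid in the pad and turn it green without any protein. That would also squash your curve, because much of the colour change has already been used up.

Put water, saline, the artificial urine and a portion of that urine adjusted to about pH 3 on both old and freshly made pads. That one comparison should separate the main possibilities:

1. The pad's buffer is too weak. If water and acidified urine stay yellow but untreated urine goes green on both sets, strengthen or acidify the buffer. Try 250 mM citrate at pH 3 or 500 mM at pH 4, dried before adding the dye, or use less sample. Too much acid or buffer can also flatten the response on filter paper, so choose by the slope and linear range in your urine, even if the blank stays slightly green.

2. The artificial urine has changed or contains something unexpected. Ask for the recipe and its age, and measure the pH, which is usually around 6. Stored urea solutions can become alkaline, especially with bacterial growth, so remake it if it is cloudy or smells of ammonia. If it still turns pads green at pH 3 while saline does not, look for added albumin, or a quaternary ammonium preservative or disinfectant.

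3. The pads have aged. If only the old ones go green, make a new batch and keep it sealed with desiccant in the dark. Looking yellow when dry does not prove they are still good.

If even water turns fresh pads green, check the reagent's pH, but run standards in saline before lowering it. With saline samples, pH 4 can give a steeper curve than pH 3 despite a greener blank.

Read at a fixed time, since the blank can drift as the pad dries. Make your standards in the same artificial urine and confirm accuracy with spiked samples. If stronger pads are not enough, mix samples and standards equally with pH 3 citrate before spotting, accepting the twofold dilution.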